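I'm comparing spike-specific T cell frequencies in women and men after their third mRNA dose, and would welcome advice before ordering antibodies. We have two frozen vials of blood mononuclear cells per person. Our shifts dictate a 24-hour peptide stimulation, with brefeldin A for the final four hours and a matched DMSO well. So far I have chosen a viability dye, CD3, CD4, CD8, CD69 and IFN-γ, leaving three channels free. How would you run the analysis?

Spend those channels on TCRγδ, Vα7.2 and CD161. Long before your brefeldin goes in, spike-specific cells will be releasing IFN-γ, which prompts mucosal-associated invariant T (MAIT), γδ and NK cells to make their own. They may account for over half of your positive events. They gain CD69 as well, and your DMSO well has no peptide response to set them off, so it cannot cancel them. Because MAIT cells are largely CD8+ and their numbers vary with sex, they could create or hide the difference you are seeking.

1. Start from viable CD3+ singlets, leaving NK cells behind.
2. Gate out TCRγδ+ cells, then cells that are both Vα7.2+ and CD161-high.
3. Draw CD4 and CD8 gates on what is left, and use these as denominators for IFN-γ.
4. Subtract DMSO values from matching gates.

Check that the MAIT population does not shrink with peptide, which could mean it is slipping past your exclusion. If shifts ever allow, an eight-hour stimulation for all samples would largely avoid the problem.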